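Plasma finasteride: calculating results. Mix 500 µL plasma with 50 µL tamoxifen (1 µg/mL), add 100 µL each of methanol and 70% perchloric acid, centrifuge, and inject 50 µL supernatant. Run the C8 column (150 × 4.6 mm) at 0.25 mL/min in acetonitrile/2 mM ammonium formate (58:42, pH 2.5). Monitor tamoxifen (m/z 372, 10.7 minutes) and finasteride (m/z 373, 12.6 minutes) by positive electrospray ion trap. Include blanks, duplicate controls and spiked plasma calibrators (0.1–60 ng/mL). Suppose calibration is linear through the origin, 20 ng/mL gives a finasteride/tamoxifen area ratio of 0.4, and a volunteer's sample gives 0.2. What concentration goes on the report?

Your calibration slope is 0.4 divided by 20 ng/mL, or 0.02 per ng/mL. Applying it to the volunteer requires that the two peaks are measured separately and that the internal standard behaves alike in samples and calibrators.

The one-unit mass difference deserves a look, because tamoxifen's carbon-13 isotope peak falls at m/z 373 with roughly 29% of its main peak's intensity. If the compounds coeluted, that would be substantial beside a ratio of 0.2. They elute 1.9 minutes apart, however, which should comfortably resolve ordinary peaks on this column. Tamoxifen would have to tail severely to matter, and that would produce a positive intercept, whereas your line passes through the origin. You just need to integrate the m/z 373 peak at 12.6 minutes.

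Perchloric acid precipitation could also carry down some of these protein-bound drugs, particularly tamoxifen, so their recoveries may differ. Your calibrators are spiked plasma treated in the same way, so consistent differences in recovery or ionization are already included in the slope. An error would require this volunteer's plasma to behave differently, and nothing given suggests that. A tamoxifen area similar to those of the calibrators would support this.

With the run's controls passing, report 10 ng/mL finasteride in plasma, calculated as 0.2 divided by 0.02. This is well within your calibration range. No dilution correction is needed, because the calibrators received the same additions as the sample.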